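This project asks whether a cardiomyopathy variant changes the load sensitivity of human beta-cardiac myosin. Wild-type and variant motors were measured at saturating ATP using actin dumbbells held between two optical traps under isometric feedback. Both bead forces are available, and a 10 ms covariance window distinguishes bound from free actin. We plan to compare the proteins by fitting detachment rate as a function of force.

Detection will use a two-Gaussian fit to each recording's covariance. We will select excursions from the unbound peak to the bound peak and back, timing them at the minimum-overlap threshold.

The decisive step comes next. Even peak-to-peak detection can mistake a brief covariance spike for release. False releases add roughly their own rate to the true one, which distorts slow, high-load detachment most and could mimic reduced load sensitivity. We will therefore reunite adjacent candidates when both conditions hold:

- Their separation is below 20 ms, twice the window.
- Force on the steered motor bead stays outside the baseline noise band, estimated from long unbound periods nearby.

Afterward, we will exclude events under 20 ms and include that dead time in the rate model. Exclusion alone would leave surviving fragments truncated. Each load will be the mean from 2 ms after binding to 2 ms before final release, less the subsequent settled baseline.

The gap limit has not been optimized, so we will vary it, show unmerged fits, and report each protein's merged fraction. Events near zero force will be inspected individually.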